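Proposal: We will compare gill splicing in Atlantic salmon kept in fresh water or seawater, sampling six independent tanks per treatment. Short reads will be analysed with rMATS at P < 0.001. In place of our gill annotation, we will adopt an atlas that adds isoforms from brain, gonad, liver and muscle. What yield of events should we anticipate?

Review: Tank effects are the customary complaint, but six independent tanks per treatment answer it.

My concern is the widening of the reference beyond the sampled tissue. When a reference dictates what gets tested, absent entries become eligible for significance, and probably reach it through measurements shared with entries that are present.

Gonad or brain isoforms overlapping active gill genes could do this. I suspect that the yield will rise, and its false share too, exaggerating the response to seawater. I wouldn't promise a figure for salmon.

Please state that rMATS derives its events from the annotation, so the atlas may add both real events and absent structures, some passing even this cutoff. Run both annotations on identical alignments and match calls by coordinates. Verify each path separately with gill long reads, or split reads at every defining junction, pooling the treatments. Give the yield as supported events, alongside each annotation's unsupported fraction, and budget for RT-PCR of the principal findings, since these checks remain unvalidated.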